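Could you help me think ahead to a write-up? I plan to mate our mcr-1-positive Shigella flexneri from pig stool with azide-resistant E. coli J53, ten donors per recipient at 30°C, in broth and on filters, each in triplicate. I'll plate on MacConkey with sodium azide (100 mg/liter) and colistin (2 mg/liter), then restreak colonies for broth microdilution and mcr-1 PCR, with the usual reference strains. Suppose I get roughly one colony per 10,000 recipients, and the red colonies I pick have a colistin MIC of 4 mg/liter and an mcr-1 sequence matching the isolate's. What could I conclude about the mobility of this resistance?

The first thing to establish is whether those colonies could be anything other than transconjugants. With ten donors per recipient, spontaneous azide-resistant Shigella could appear, and they would have both the colistin resistance and the matching gene. However, such mutants typically arise at very roughly one in ten million cells or fewer, far below your yield, and S. flexneri does not ferment lactose, so they would be pale. Your red colonies point to J53. A colistin-resistant J53 mutant would be red, but it would lack mcr-1, and restreaking makes it unlikely that donor carryover explains the PCR. Plating each parent alone will document both backgrounds.

The other question is what drives the transfer. A plasmid carrying mcr-1 might encode its own conjugation machinery or borrow it from another plasmid in the donor. Your experiment does not separate these, but that only limits the wording, since the resistance moves between cells either way. Uptake of free DNA is implausible under these conditions, and phage transduction is a much less likely explanation at this frequency.

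You could therefore conclude that the isolate's mcr-1 transfers to E. coli by conjugation, almost certainly on a plasmid, and confers colistin resistance in the new host. An MIC of 4 mg/liter is typical of mcr-1, and you should show it beside that of untreated J53, which should be several dilutions lower. Report a frequency of about 10⁻⁴ per recipient, giving broth and filter results separately along with the mating time, the 30°C temperature and the 10:1 ratio. That figure describes your laboratory conditions and does not estimate the rate in a pig's gut. If you want to call the plasmid self-transmissible, show onward transfer from a transconjugant carrying only that plasmid, ideally supported by sequence showing its transfer genes.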